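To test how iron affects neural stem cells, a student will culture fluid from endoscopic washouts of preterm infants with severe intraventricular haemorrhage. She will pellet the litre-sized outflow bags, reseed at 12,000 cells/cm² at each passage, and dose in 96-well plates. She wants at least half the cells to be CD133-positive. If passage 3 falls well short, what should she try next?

Model answer: Her source is plentiful because it is mostly rinsing solution. A rinse samples what remains after the original fluid starts to leave, and if the desired cells were floating in that fluid, later portions may be relatively poor in them.

This is probably what happens to cells shed into the ventricles, though the cause has not been tested. On the small amount of evidence available, lavage cultures are about a quarter CD133-positive at passage 3, so her iron responses would largely describe other cells. More bags would supply more of the same, and she cannot count on further passaging to close the gap.

She should switch to the first syringe of bloody cerebrospinal fluid, which gives around 60%, depending on the donor. At the next operation, have it drawn gently into a 50 mL syringe before irrigation begins. She should spin it for 10 minutes at 370 × g, expand it with nothing added from the bags, and check CD133 at passage 3 before dosing.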